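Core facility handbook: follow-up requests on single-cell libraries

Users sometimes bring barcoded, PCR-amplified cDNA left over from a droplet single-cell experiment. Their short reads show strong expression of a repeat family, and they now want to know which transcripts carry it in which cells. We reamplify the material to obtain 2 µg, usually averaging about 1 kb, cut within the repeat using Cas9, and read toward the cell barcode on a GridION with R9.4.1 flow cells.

Every amplified cDNA molecule keeps two 3′ hydroxyls after phosphatase treatment, whether or not it is a target. A typical submission contains 6 pmol of them, calculated as 3 × micrograms ÷ average kilobases. They appear to carry partly ligated adapters through cleanup, so the unmodified genomic procedure can waste over half the working pores.

1. **Seal the original ends, and never skip this step.** Mix the 2 µg with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in transferase buffer to 50 µL. Leave at 37 °C for two hours. The added nucleotide has no 3′ hydroxyl to tail or ligate.
2. **Heat to 75 °C for 20 minutes and bead-purify.** Leftover reagents could otherwise seal the target cuts too.
3. **Remove 5′ phosphates.** Use heat-labile phosphatase at 37 °C for 30 minutes to disable the other strand. Five minutes at 80 °C then protects the phosphates that cutting will expose.
4. **Open the targets.** Allow 10 pmol of Cas9-guide complex 15 minutes at 37 °C to generate ligatable ends.
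5. **Release the cut DNA.** Apply thermolabile protease at 56 °C for 10 minutes, then 70 °C for 15 minutes, or as its supplier directs. Bound Cas9 hides one end, possibly the one leading to the barcode, and removing it gives around four times the data.
6. **Finish the library.** Add dA tails, ligate adapters and use 0.4× beads, washing with Short Fragment Buffer to retain short inserts.
7. **Watch the first half hour.** Substantial adapter occupancy suggests that step 1 was incomplete. Largely idle pores suggest a shortage of adapted target.
8. **Record quality measures.** Log reads per available pore per minute to allow for differences between flow cells. Verify two-way reads at each cut to assess step 5. Include foreign DNA with a target site in pilots, since its joins to cDNA reveal chimeras.

Pilot each new project, because supporting evidence covers only abundant human repeats on R9.4.1. Warn users that small gene panels may perform much worse.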